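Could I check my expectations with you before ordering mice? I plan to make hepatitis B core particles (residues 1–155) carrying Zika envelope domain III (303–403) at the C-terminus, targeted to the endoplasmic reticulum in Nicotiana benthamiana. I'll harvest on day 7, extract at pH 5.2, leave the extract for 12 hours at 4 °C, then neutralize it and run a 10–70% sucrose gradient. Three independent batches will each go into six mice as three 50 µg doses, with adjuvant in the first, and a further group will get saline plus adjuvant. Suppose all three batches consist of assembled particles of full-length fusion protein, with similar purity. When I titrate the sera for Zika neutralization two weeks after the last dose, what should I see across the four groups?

Let's start with what a neutralizing response needs: folded domain III that B cells can reach. Could fusion and plant expression spoil the fold? Full-length protein in particles doesn't prove it is native, so we should ask. But domain III is a compact, independently folding unit with one disulfide, and residues 303–403 include both cysteines. We are sending it to the ER, where disulfides form, and it lacks the envelope protein's N-glycosylation site. A cold night at pH 5.2 is mild for such a domain. To lose neutralization we would need nearly every copy misfolded, which is unlikely.

Next we draw the core's C-terminus, which normally points inward. Might we bury our antigen? Some masking is plausible, but packing a roughly 11 kDa domain on every subunit inside is a tight fit, and any exposed copies or particles that come apart after injection will present it. Each dose carries roughly 20 µg of domain III, and we give three, so we have room to lose much of it. The core also supplies strong T-cell help, making adjuvant in the first dose alone reasonable.

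So we should see Zika neutralization in all three particle groups, declining with serum dilution, while the saline-plus-adjuvant sera stay at or below the detection limit. The three batches should give broadly similar, overlapping titres, with individual mice perhaps differing severalfold. We can't predict the absolute titre, so we should start the dilutions low, around 1:10. Nothing here needs to hold up the mouse order.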